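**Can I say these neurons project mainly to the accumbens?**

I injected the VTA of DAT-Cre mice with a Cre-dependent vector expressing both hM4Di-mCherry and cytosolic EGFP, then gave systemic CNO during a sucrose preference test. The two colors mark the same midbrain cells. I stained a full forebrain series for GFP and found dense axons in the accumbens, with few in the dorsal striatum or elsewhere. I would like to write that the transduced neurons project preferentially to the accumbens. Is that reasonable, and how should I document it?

**Best answer**

Yes, that is reasonable. Such claims run into trouble when the map comes from a tag fused to the receptor. The tag shows where receptor accumulates, so axons carrying little of it can go unseen, even though inhibiting their cell bodies can still reduce their output. You stained cytosolic EGFP in the same neurons. It fills axons regardless of where the receptor goes, so you can read your sections as an ordinary projection map, with no additional tracing cohort.

Document it in the usual way.

1. Chart the labeled cell bodies in each mouse and report the overlap between EGFP and mCherry. Note any spread into the substantia nigra, which innervates the dorsal striatum.
2. Choose matched forebrain levels, and outline the regions using an atlas and a counterstain so that the GFP signal does not guide your boundaries.
3. Image identically stained sections with the same settings, avoiding saturation in the accumbens.
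4. Subtract background and apply one thresholding rule throughout. For each region, divide the GFP-positive area by the total area.
5. Average sections within each mouse, then compare regions using the mouse as the unit of analysis. Show the sparse targets alongside the dense one.

If the measurements agree with your impression, you can write: "Co-expressed cytosolic EGFP showed that the transduced neurons projected preferentially to the nucleus accumbens, with sparse innervation of the dorsal striatum."

Keep that as a statement about anatomy. Systemic CNO can affect the minor outputs too, so calling the dorsal striatum functionally spared would take release measurements with and without CNO. Assigning a change in sucrose preference to accumbens-projecting neurons would take expression restricted to that population. The sentence you proposed needs neither experiment.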